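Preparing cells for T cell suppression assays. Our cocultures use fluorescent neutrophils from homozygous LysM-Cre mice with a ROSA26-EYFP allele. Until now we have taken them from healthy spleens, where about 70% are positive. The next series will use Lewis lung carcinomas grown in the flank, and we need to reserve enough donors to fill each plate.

1. Provisionally assume that one tumor neutrophil in five will fluoresce. Labeling inside tumors can fall far below splenic levels despite two Cre copies.
2. Measure the positive share of CD11b+ Ly6G+ cells in pilot tumors against a Cre-negative tumor. The starting estimate comes from a single mammary model, and findings elsewhere vary.
3. Stain lung and blood alongside. Lung neutrophils should label better, and nearly complete alveolar macrophage labeling shows that the strain works.
4. Calculate donors as cells required ÷ (live neutrophils per tumor × measured fraction × sort recovery), rounding up so that every well is filled.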